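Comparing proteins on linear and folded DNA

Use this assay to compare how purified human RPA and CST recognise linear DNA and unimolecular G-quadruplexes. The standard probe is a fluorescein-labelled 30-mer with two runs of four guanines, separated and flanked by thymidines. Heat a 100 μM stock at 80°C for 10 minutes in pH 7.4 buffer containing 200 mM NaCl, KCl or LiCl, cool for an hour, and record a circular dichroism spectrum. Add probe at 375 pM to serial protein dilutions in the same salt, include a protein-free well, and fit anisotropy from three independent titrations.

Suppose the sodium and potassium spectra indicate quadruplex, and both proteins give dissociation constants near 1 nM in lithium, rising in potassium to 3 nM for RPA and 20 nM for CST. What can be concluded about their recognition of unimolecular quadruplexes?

First consider what this sequence can form. A conventional unimolecular quadruplex needs four guanine runs in one strand, one for each corner of the stacked quartets. This probe has only two, so its quadruplexes must be assembled from two or more strands. Annealing at 100 μM in 200 mM sodium or potassium favours that assembly. Circular dichroism reports guanine stacking and does not count strands, so a quadruplex spectrum is no evidence of folding within one strand.

The spectrum also describes DNA far more concentrated than the 375 pM used for binding. After dilution, the assemblies may persist, particularly in potassium, or partly separate into linear strands. The potassium constants are therefore apparent values for multi-strand structures or a mixture.

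Lithium supports quadruplexes poorly, so those titrations indicate that both proteins bind the linear probe tightly. Potassium weakens binding about 3-fold for RPA and 20-fold for CST, suggesting that CST is more hindered by the multi-strand structures, provided a poly(dT) control shows no comparable salt effect.

To address the intended question, use a four-run probe, such as one containing (GGGTTA)₃GGG, and anneal it at low concentration. Confirm single-strand folding by native gel and a melting temperature that is independent of concentration, then repeat the titrations.

The present data allow no conclusion about how either protein recognises unimolecular quadruplexes, because this probe cannot form one.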